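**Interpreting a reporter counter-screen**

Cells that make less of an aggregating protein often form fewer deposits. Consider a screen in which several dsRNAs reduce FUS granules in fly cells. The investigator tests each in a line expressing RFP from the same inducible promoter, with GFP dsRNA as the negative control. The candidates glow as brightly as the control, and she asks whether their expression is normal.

Equal brightness could mean equal loss. A control dsRNA can itself dim a reporter, possibly through one accidental match to a host transcript, and replication cannot uncover this. Because the frequency of such bias is unknown, test your own control. Compare its per-cell intensity with that of identically induced untreated cells and cells given an unrelated dsRNA, across independent experiments. Close agreement validates it. If it alone is low, replace it and retest the candidates for expression and granules. If both dsRNAs are equally low, suspect a general treatment effect and retain dose-matched controls.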